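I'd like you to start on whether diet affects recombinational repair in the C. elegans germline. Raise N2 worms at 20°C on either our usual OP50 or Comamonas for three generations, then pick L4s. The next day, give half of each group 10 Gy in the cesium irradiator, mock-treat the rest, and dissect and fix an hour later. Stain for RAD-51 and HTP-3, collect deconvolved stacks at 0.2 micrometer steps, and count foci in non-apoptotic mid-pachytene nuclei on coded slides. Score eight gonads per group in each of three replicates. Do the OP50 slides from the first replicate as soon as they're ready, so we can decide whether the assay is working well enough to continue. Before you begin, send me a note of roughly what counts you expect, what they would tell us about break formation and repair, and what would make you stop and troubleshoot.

I expect roughly three to six RAD-51 foci per mid-pachytene nucleus in mock-treated worms, and perhaps ten to twenty-five an hour after 10 Gy. The second range is less certain, since loading may still be rising and neighbouring foci can merge.

Each break must be resected and loaded with RAD-51 before I can see it, and it disappears from my count when RAD-51 leaves. Some may be joined without ever forming a focus. After only an hour, few induced breaks will have completed recombination, so the increase over mock mostly reports loading. The same dose should make about the same number of breaks on either diet, but equal counts could conceal very different repair rates. The mock counts are ambiguous too, because more foci could mean more SPO-11 cutting or slower turnover.

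The nuclei themselves also move on or die. Damage-induced apoptosis should remove few within an hour, so excluding corpses is unlikely to bias that sample much. Comamonas speeds development, but defining mid-pachytene by morphology and relative position should keep the stages reasonably comparable. Movement matters more if I wait for repair, since at about one row per hour the irradiated nuclei will drift towards late pachytene, possibly at different speeds on the two diets.

My note will say that the one-hour counts test RAD-51 loading and cannot alone separate break formation from repair. I will proceed, holding back some irradiated and mock worms from each diet to fix at eight hours and score about eight rows further along, as an approximate measure of clearance. A colleague can code the first OP50 slides, which I will later rescore mixed with the Comamonas slides. I will stop and troubleshoot if mock gonads are nearly blank, HTP-3 staining is patchy, foci are common outside nuclei or too crowded to count, or irradiation fails to roughly double the count.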